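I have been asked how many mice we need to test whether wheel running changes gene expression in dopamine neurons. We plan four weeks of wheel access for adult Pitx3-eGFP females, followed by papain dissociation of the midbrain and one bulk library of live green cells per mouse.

Before estimating variance, I notice that a single marker defines what I am averaging. Markers often extend to populations nobody originally examined, whose behaviour then gets attributed to the target. In reprogrammed fat stromal cells, the oligodendrocyte marker O4 appears even without full conversion, flattering the count.

My equivalents are green neurons with little dopamine transporter (Dat). They could dilute a response, or fake one if recovery differs between groups, however many mice I add.

About half of these cells are non-dopaminergic, and isolation can lift the Dat-low share from around one in ten to over half. I will require a Dat-Cre red reporter alongside GFP, noting that this omits Dat-low dopamine subtypes. For both runners and controls, I will check a sorted aliquot cell by cell against GFP, TH and Slc6a3 counts in sections, then calculate replicates from the variance of those validated pools.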